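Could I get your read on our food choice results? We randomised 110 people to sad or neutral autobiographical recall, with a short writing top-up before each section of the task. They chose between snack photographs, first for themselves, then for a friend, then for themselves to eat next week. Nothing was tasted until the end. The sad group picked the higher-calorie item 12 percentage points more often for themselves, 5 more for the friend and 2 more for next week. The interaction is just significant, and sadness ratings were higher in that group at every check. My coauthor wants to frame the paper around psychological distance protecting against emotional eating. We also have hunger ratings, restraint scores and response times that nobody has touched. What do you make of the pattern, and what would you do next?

The sad group's shift when choosing for themselves looks promising, but I wouldn't frame the paper around distance yet, because distance is confounded with order. Everyone did self, friend and next week in that sequence, so anything that wears off would give you 12, 5 and 2.

My first suspect is mood losing its influence on choices. Over repeated choices without feedback, top-ups can keep sadness ratings apart while the behavioural effect shrinks sharply, perhaps because the photographs become familiar. How widely this happens is uncertain, but your ratings can't rule it out. Distance remains plausible, though a just-significant interaction is fragile.

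Plot the sadness gap by section, since the induction itself may also have weakened, then fit a mixed logistic model to the choices, including group by trial position within sections. An effect that fades within sections suggests wearing off, but steps at the boundaries fit either account, even with a steady mood gap, because each top-up may move choices less. Use response times to look for increasingly rushed choices, and hunger as a covariate if it was measured before induction. Restraint is a sensible moderator, but exploratory with 110 people.

Next, I'd run a preregistered replication with the three trial types interleaved in one short block straight after the first induction, powered by simulation for about half this interaction. Alternatively, counterbalance order and make the first section the primary test, which needs more people. Distance predicts a small friend or next-week effect even when those choices come first. A cheaper version compares just now and next week. If you can't collect more, lead with the effect on immediate personal choices and offer distance as one interpretation, stating the confound.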